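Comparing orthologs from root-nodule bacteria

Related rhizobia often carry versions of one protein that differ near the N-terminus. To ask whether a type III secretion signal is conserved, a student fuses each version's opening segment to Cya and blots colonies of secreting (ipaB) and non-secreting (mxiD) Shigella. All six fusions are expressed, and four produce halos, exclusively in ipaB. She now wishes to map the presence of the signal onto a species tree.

Neither remaining ortholog can yet be scored as a loss, since secreted fusions often lack halos. Immunoblot pellets and concentrated supernatants from liquid cultures of both strains, verifying retention of cAMP receptor protein and, in ipaB, release of IpaD. Divide the unsaturated supernatant intensity by the fold excess of culture its lane represents, then express this as a fraction of corrected supernatant plus pellet. Lacking a validated cutoff, compare with established positive and negative fusions. Conservation requires a clear fraction specific to ipaB. A faint band from a very abundant fusion does not qualify.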